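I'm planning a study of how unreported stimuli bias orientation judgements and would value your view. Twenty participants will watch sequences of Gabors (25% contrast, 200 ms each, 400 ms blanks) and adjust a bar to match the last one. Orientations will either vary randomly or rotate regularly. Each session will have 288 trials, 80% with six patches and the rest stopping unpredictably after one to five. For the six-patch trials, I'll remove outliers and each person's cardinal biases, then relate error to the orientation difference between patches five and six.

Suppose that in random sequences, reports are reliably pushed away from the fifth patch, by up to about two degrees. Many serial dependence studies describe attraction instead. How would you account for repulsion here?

The most likely explanation is ordinary orientation adaptation, a brief tilt aftereffect from the fifth patch. Repulsion of up to two degrees is quite plausible in this design and is compatible with the attraction seen in other tasks.

Viewing the fifth patch temporarily reduces the responsiveness of neurons tuned near its orientation. When the sixth arrives 400 ms later, the population response is skewed away from that orientation, and the report follows. A 200 ms exposure at 25% contrast is enough to produce a small effect over such a short gap. On this account, the bias should be near zero for identical orientations, peak at differences of roughly 15 to 30 degrees and fade at larger ones.

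Attraction is usually measured relative to the previous trial's target, which was attended, remembered and reported several seconds earlier. By then, much of the adaptation has decayed, while the memory or decision can still pull on the next judgement. Your fifth patch is very recent and is never reported on six-patch trials. The unpredictable stopping encourages people to attend to it, but they can discard it as soon as the sixth appears. That favours repulsion over attraction, and your measurement gives the net result of the two.

The random sequences also make the finding straightforward to interpret. There is no regular rotation to extrapolate, which could otherwise push reports ahead of the sixth patch and away from the fifth, and you will have removed each person's cardinal biases.

The bias alone cannot establish the neural stage responsible, but your data offer a useful further comparison. Relate the same errors to the orientation reported on the preceding trial. You may well find attraction to that report alongside repulsion from the fifth patch, with both influences acting on a single judgement.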